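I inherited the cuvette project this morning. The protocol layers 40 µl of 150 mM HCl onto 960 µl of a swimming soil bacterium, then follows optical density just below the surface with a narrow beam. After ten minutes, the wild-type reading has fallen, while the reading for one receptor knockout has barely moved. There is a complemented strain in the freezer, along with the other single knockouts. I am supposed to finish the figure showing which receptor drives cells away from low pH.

My first worry is the dose. Stock concentration × added volume / total volume gives 150 × 40 / 1000, or 6 mM. I'll titrate fresh and spent medium to see what that does. If acid spreads through the cuvette, the flat trace could reflect poor performance at low pH in a strain that steers perfectly well. Complementation would rescue either defect, and salt or buffer controls wouldn't settle it.

What I really need is a gradient with the background left alone. I'll put 270 µl of cells on the microscope and leak 25–100 mM HCl from a microinjection needle at around 0.4 picoliters per minute. I'll film five seconds before insertion and 30 afterward, at least three times per strain, and plot swimmer counts as percentages of baseline. Wild type should leave in about ten seconds. A motile, nonchemotactic strain should stay, or I'm pushing cells with flow.

I must also build combined knockouts, since two sensors could mask each other's loss. Meanwhile, my legend will claim only an altered turbidity response after bulk acid addition.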